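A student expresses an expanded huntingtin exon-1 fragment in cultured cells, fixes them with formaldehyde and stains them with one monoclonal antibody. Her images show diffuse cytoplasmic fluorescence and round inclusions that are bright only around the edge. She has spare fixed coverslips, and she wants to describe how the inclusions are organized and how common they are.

**Question 1. Can she conclude that the centers are too compact to admit antibodies?**

No. She has shown only that one epitope is detectable at the edge. An inclusion outlined by one clone can be labeled throughout by another, even when both recognize the proline-rich domain.

**Question 2. What should she do with the spare coverslips?**

She should look up her clone's epitope, then combine that clone with an antibody to the pure proline repeats raised in another species. She should include untransfected cells and leave out retrieval, which might change the differences under examination. After tracing both intensities through each inclusion's center, she should classify it as ringed, filled or unlabeled for each antibody. Anything detected in either channel enters her count, since either antibody can miss inclusions.

**Question 3. How should she read the outcome?**

A filled center inside her original ring argues against general antibody exclusion and points to different epitope availability at edge and center. If only rings appear, she should try further proline-repeat clones, because they behave differently. Persistent rings cannot distinguish poor penetration from masked or lost epitopes.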